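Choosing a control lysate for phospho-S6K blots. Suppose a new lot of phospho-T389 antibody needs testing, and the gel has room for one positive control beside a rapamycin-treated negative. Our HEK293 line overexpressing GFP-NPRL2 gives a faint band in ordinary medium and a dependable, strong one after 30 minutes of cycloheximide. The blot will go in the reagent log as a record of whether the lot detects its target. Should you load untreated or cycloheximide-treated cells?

Most people would pick the treated cells, and that is right.

1. Confirm the purpose. Cycloheximide misleads when its effect is credited to amino acids, because it also stops the replacement of short-lived proteins, including this tagged inhibitor subunit. An antibody check claims no mechanism.
2. Treat for 30 minutes and lyse with phosphatase inhibitors, which preserve the signal.
3. Probe for total S6K too, so that unequal loading cannot explain a difference.
4. Accept the lot if the expected band is strong with cycloheximide and weak or absent with rapamycin.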